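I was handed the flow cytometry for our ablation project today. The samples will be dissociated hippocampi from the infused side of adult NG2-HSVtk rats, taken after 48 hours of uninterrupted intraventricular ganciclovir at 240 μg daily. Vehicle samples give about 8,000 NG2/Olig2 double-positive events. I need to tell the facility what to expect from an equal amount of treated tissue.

My instinct is to say thousands, since only dividing cells should die and few normally divide. But the survivors will proliferate to replace the dead, apparently quickly enough for nearly all to be killed within two days. Splitting the difference would still put me far too high.

I will multiply 8,000 by less than 0.01 and quote fewer than 80 events, assuming comparable recovery. Even at 24 hours, I would expect only about 15%, or 1,200. Reports from different labs conflict, so I will check against double-stained sections from our own rats.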